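Power calculations in two-photon microscopy are meant to balance imaging speed against fading. The familiar version has bleaching rise with power cubed. Fixed DAPI, a DNA stain, shows at most a square dependence near 590 nm, for no known reason, so that calculation can scare people away from a useful setting.

I've also been reading about measuring crystallinity in poly(lactic acid). The pure plastic forms disordered crystals at low temperatures, but a plasticizer can let ordered ones grow there. Keeping the old assignment inflates the answer. What strikes me is how both routines quietly give the new material its predecessor's behaviour.

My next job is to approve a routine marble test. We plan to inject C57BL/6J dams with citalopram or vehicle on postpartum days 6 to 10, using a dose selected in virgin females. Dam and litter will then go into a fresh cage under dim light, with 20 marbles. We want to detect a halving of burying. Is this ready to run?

Virgins are doing the job of the other dyes and the pure plastic, and I'd be inheriting two things from them: a baseline and a dose response. Neither comparison tells me about mouse biology, only that both assumptions need checking.

For this strain there are answers, though from small groups. A dam with her pups buries about one marble, against roughly ten for nonlactating mice alone, and a fresh cage won't lift her count. I'd be hunting for half a marble and would probably call the drug ineffective. The dose error probably runs toward underestimating sensitivity, since females that have never given birth can ignore a regimen that brings separated dams almost to the floor.

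So it isn't ready. I'll have the pups kept warm beyond earshot in another room, with a fixed 30 minutes of acclimation before the 20-minute test. We'll confirm that separated controls bury enough to halve, and pilot the dose in dams, beginning at 5 mg/kg/day intraperitoneally for five days.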